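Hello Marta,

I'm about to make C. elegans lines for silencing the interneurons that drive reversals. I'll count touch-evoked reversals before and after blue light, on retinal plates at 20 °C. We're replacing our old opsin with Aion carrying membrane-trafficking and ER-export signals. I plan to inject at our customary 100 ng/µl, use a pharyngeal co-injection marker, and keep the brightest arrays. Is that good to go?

Hello Sam,

Not quite. You are carrying an old dose over to a construct designed to reach the membrane more readily, then selecting for the highest expression. When delivery improves, yesterday's dose can be too much, and the cost may appear before the tool is ever switched on.

Your brightest arrays could therefore give worms that already reverse poorly, making the effect of light look small. I can only suspect this, since the signals may behave differently in worms.

The warning comes from fly larvae, where this enhanced Aion disturbs baseline nociception from a 20×UAS vector, yet silences from 5×UAS. The cause is unknown, and there is no conversion to worm doses, but I would start low. Inject at, say, 10 and 25 ng/µl as well, making up the total with carrier DNA, and keep several dim lines. Compare dark-reared, retinal-fed worms with marker-only and no-retinal controls before any blue light. Choose the weakest line that reverses normally in that test and clearly less after illumination.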